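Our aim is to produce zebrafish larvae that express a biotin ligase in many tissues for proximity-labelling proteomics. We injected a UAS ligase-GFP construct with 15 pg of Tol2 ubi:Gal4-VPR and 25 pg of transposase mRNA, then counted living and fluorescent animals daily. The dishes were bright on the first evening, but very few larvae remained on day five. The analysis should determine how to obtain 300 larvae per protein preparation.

Counts like these arise when Tol2 integrates a harmful driver and keeps it expressed throughout the body. The reporter comes on within hours, and deaths accumulate over days. Gal4-VPR is expected to kill nearly everything under these conditions. Scaling up would therefore pool rare animals that probably contain little driver or ligase.

We will rebuild with QF-VPR and a QUAS ligase. Exchanging the DNA-binding domain preserves early activation while allowing most embryos to live. Direct evidence comes from a single laboratory, so we will establish the working dose ourselves.

1. We will inject 1, 3, 7.5 or 15 pg with transposase, allocating about 100 embryos from three clutches to each condition.
2. We will run transposase-only and frameshifted-driver-plus-transposase controls. Good health in both assigns any toxicity to the expressed protein.
3. We will classify larvae as normal, deformed or dead through day five, then verify fluorescence and biotinylation.
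4. We will size each batch as 300 divided by the healthy, fluorescent proportion of injected embryos, adding a reserve. A proportion near zero will trigger another redesign.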